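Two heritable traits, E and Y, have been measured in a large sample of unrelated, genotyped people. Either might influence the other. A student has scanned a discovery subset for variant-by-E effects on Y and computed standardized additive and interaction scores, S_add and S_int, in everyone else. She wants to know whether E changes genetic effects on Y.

**Why might testing S_int×E mislead her?**

If Y is the real modifier, E contains g×Y, with g a genetic value. The product then carries roughly g²×Y, creating bias regardless of robust standard errors.

**What should she fit?**

She should derive E's additive polygenic score, S_E, from discovery data, check that it predicts E, and test the product in Y ~ S_add + E + S_int + S_int×S_E + covariates. S_E does not carry g×Y.

**What would support her proposed direction?**

She must repeat everything with the traits switched. After multiple-testing correction, her direction should be significant while a reasonably powered reverse test is not.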